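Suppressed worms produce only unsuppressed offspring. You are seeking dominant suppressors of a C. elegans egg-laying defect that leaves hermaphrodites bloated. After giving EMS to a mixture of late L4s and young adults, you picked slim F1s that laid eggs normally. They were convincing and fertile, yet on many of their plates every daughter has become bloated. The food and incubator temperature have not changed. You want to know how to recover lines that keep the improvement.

Treating nearly mature parents is standard for recessive F2 screens, but it leaves EMS lesions few divisions in which to become mutations. Fixation can slip into the F1 embryo, so your lost candidates were probably mosaics with unmutated germlines.

Repeat with L2 parents. Hatch bleached eggs overnight unfed, then feed for about 16–24 hours at 20°C before treatment. If your strain develops slowly, time its first molt. Accept L1 to L3, and exclude all adults. Early treatment usually produces only small sibling clusters.

Use many parent plates and inspect the whole brood. Single several slim F1s per positive plate to cover sterility, crediting one independent line to each plate. Keep those whose F2 are about three-quarters or entirely suppressed.

To verify the repair, divide candidates with suppressed F2 by fertile candidates, and move earlier if the value stays low. Evidence that L2 beats its neighboring stages is slight, so compare your batches by independent heritable lines per treated parent.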